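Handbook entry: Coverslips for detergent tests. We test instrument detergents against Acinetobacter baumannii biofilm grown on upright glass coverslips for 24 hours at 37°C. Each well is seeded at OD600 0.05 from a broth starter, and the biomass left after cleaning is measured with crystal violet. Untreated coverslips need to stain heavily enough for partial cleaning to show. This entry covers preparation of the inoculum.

1. Grow a fresh colony in low-salt LB at 37°C for about 24 hours without shaking. Static starters give much more biofilm on glass than shaken ones.
2. Mix only at harvest, dilute to OD600 0.05, and seed promptly. Matching OD does not erase growth history, so a shaken culture is no substitute.
3. Keep starter vessel, volume and age constant, and record that there was no agitation, because handling carries into the assay.
4. For each new strain, compare at least three independent starters grown each way, since the size of the gain is uncertain.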